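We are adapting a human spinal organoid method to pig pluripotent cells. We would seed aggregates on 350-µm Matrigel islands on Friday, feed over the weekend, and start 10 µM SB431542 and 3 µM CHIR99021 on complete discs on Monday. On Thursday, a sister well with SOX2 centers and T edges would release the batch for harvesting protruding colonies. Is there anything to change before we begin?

I would change the release test, because it measures something easier than what you need. An indicator can survive conditions that defeat the full performance, and it then passes bad batches. Parasitologists meet this when drug-arrested Leishmania remain fluorescent and keep out a death stain, although most of their cultures fail to grow back.

Your sister well would establish cell identity, much as their stain establishes membrane integrity, and leave tissue shape unexamined. You could commit a batch to organoid culture believing that it had protruded when it had not. With human cells, complete discs mostly develop into domes, and usually display the expected center and edge anyway. That observation rests mainly on one line, so for pig cells it is a suspicion to test.

Run a pilot in which you can inspect the day after seeding. Begin induction at approximately 50%, 70% and 90% coverage, keeping your complete discs as the control. After three days, measure protrusion frequency and height in confocal side views, counting only localized growth above a flat base. If pig cells behave like human ones, the unfilled islands should do better, and you should move your seeding day to catch that stage.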